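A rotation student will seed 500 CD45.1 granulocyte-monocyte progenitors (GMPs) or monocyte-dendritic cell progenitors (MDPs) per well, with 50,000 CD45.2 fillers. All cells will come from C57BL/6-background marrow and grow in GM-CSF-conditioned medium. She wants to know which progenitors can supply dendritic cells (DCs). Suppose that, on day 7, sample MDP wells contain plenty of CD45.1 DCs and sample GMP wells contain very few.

**1. Should she conclude that GMPs are a poor source?**

No. A productive GMP culture looks like this at one week. In these conditions, MDPs give their greatest DC numbers within seven days, while GMPs give theirs after more than fourteen. She has sampled the GMPs too soon to judge them.

**2. What should she do with the remaining wells?**

She should take her MDP harvest now and carry the GMPs to about three weeks, swapping half their medium for fresh GM-CSF medium every three to four days. She should then count live CD45.1+ CD11c+ MHC II-high cells. Day 21 is a usable choice, though the precise peak could fall on another day. Stopping on day 9 would miss it.

**3. If her late GMP-derived DCs differ from her early MDP-derived DCs, is ancestry responsible?**

That comparison cannot tell her, because culture age differs too. By day 21, DCs from the two sources have almost identical transcriptomes. She should save some MDP wells and analyse them alongside the GMP wells on day 21.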